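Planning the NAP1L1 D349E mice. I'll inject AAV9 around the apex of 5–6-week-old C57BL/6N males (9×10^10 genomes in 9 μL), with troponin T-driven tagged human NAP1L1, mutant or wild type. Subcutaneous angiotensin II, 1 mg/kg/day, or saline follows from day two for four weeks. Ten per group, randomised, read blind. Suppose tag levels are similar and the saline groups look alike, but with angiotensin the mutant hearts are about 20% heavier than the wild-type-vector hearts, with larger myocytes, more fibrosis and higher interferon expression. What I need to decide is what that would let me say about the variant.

The phenotype appears only with angiotensin II, and with human protein expressed on top of mouse Nap1l1. Could either account for it? The wild-type-vector mice share the infusion, capsid, dose, tag and endogenous gene, and tag levels match, so neither explains a gap between the two vectors. Similar saline groups indicate that the variant needs a stress to show its effect over this period. A 20% weight difference should be resolvable with ten per group, and the blinded histology agrees.

I could say that cardiomyocyte expression of D349E, relative to wild-type NAP1L1, aggravates angiotensin II-induced hypertrophy and fibrosis in male mice, accompanied by higher interferon expression. I'll report the vector-by-treatment interaction.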